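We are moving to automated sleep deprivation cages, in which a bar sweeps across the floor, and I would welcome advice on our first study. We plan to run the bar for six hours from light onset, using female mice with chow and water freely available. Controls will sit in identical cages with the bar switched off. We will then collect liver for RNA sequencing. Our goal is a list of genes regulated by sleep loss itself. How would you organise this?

Find out what the cages do to eating and body weight before you pay for sequencing. The liver responds strongly to nutritional state, and a simple on-versus-off comparison would count those responses as sleep genes.

With gentle handling, mice can be about 5% lighter than usual by hour six while eating scarcely more. That is known in young, individually housed C57BL/6J males at 23 °C in one laboratory. Other laboratories' results differ, and consumption can more than double. For females and a moving bar, treat both as things to check.

1. Run a pilot with both groups. Four days before, one day before and on the deprivation day, measure food consumed over the six hours and then weigh each animal. Recover any chow the bar scatters. Compare with each mouse's baseline mean and with controls, and keep your design if both measures are unchanged.

2. If consumption climbs, give deprived mice only what controls eat, or empty all hoppers for the session while leaving water. Compare weights again afterwards, since equal intake does not guarantee equal energy balance.

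3. If weight declines, go beyond matching food. I would first add a fasted, bar-off group beside the fed one. Fast it over the same six hours, moving the start as needed to match the loss, and record whether it really sleeps. Weight is only a rough guide here, because the share due to water and gut contents is unsettled.

4. Alternatively, give an additional bar-on group supplemental food, with a bar-off group on the same diet, and see whether that prevents the loss. Neither option is a proven way to disentangle sleep from energy balance.

5. Take every liver as the bar stops, before the mice can catch up on eating.

Flag genes that also respond to fasting as possibly metabolic. Acknowledge that stress from the bar could contribute, and build your candidate list from changes that fasting misses or that survive when weight is maintained.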